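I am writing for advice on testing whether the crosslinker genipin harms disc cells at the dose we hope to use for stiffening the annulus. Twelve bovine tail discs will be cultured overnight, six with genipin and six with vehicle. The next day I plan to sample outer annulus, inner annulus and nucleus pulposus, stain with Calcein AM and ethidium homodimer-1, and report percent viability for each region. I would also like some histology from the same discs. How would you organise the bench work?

The most important change is to add an hour of collagenase before staining. Without it, most live outer annulus cells in bovine discs remain unstained and are left out of the count, while damaged cells show red. Even your vehicle group would look almost entirely dead, hiding any harm from genipin. With pretreatment, healthy outer annulus reads about 90%.

Start the killed controls a day ahead, using spare tissue from all three regions. Put it through two rounds of snap-freezing in liquid nitrogen and thawing at 37°C, followed by 24 hours at 56°C in 15 mL PBS. Do not substitute a −20°C freezer, which leaves variable green signal.

On the assay day, dissect fresh live controls from the same three regions. They show whether living cells are being labelled, which killed tissue cannot tell you. Then handle controls and samples together.

1. Fix separate portions for histology now, since digestion may distort their structure.
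2. Trim all bone from the remainder and cut it into 3–5 mm pieces, keeping the regions apart.
3. Digest in 1 mg/mL Collagenase P in serum-free high-glucose DMEM at 37°C for 1 hour.
4. Move each piece into 1 mL serum-free medium with 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1, and leave it in the dark at 37°C for 1 hour.
5. Give two PBS washes and take confocal images immediately, using one set of settings chosen from the live and killed controls.
6. Score three or more images from every piece as 100 × green/(green + red).

Expect the fresh controls to read high and the killed controls close to zero. Average the digested pieces to one value per region per disc, and report the genipin-minus-vehicle difference for each region.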